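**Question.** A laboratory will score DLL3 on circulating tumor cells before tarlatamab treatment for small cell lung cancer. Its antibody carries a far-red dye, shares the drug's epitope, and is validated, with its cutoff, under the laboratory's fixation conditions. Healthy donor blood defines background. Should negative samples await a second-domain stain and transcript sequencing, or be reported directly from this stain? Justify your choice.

**Model answer.** Fixation damage is the obvious concern, but the antibody has been validated under these conditions.

Relying on a lone epitope raises another possibility, because molecules lacking it escape detection even if they remain functional. With antibodies to DLL3's cytoplasmic tail, altered splicing can apparently erase staining in a tumor that still responds to tarlatamab. That error requires the stain and drug to bind different places, so that one site can disappear while the other persists.

Here they bind the same place. A tail change that spares the drug's site also spares the stain's, leaving no mismatch for further assays to resolve. The laboratory should report directly, using its validated cutoff, with the ordinary understanding that a negative covers only the sampled cells and the assay's detection range.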